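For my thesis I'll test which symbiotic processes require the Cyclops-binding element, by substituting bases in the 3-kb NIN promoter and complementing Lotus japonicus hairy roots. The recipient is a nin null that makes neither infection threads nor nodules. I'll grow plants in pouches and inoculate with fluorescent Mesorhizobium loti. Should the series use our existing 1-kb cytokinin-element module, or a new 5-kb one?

Residual NIN activity is the obvious worry, but your null makes neither structure, so it won't be mistaken for rescue.

The real issue is that you may be testing necessity in a reduced setting. The less supporting sequence a gene retains, the more it can lean on each remaining site, probably because alternative contacts or helpful spacing have gone.

With your existing module, the substitution will remove both root hair infection threads and nodules. Your thesis would then assign the element an essential role in organogenesis that reflects the short enhancer.

Make the 5-kb module, with around 2.4 kb upstream and 2.2 kb downstream of the 472-bp core. It roughly doubles the share of root systems with infected nodules, and the mutated version loses threads but still nodulates. Score each process separately. Before calling the element absolutely necessary even for threads, test the endogenous site, where deletion is known to reduce them without abolishing them.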